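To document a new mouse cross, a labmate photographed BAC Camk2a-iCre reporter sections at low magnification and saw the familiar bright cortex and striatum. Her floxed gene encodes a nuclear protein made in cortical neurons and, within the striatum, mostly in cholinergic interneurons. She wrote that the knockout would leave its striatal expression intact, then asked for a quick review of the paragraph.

That sentence should go. This driver also recombines in roughly 80% of striatal cholinergic interneurons, which are too rare to notice among glowing spiny neurons. With efficient deletion, she should anticipate 80–90% fewer protein-positive striatal nuclei, even if the cells survive. The estimate is thinly supported, so she should check it by staining her reporter sections for choline acetyltransferase (ChAT) and scoring each ChAT cell for the reporter. She should then compare protein-positive and ChAT-positive densities between knockouts and Cre-negative littermates. Protein loss with steady ChAT counts indicates deletion in surviving cells.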